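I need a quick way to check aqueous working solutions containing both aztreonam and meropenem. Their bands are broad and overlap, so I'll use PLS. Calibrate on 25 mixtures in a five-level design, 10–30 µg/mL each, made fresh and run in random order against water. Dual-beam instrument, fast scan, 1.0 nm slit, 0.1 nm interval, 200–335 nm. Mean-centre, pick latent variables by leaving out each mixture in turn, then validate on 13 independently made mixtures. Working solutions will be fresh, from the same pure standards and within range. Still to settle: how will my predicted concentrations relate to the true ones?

At these concentrations, roughly 20–70 µM of each drug, the absorbances should be additive and proportional to concentration. Each mixture spectrum is then a weighted sum of two fixed shapes. PLS needs those shapes to differ, and the five-level design needs to vary the two concentrations independently.

The overlap is the thing to weigh. It would defeat the method if one spectrum were nearly a scaled copy of the other, because noise would then shift signal between the drugs. Both absorb around 290–300 nm, but meropenem has a distinct band there and a trough at shorter wavelengths, where aztreonam absorbs strongly. Scanning from 200 to 335 nm captures that difference, so the overlap should cost little precision.

A fast scan adds some noise at each point, but the 1,351 readings per spectrum allow considerable averaging, and a 1.0 nm slit is narrow compared with these bands. Random order keeps drift from tracking concentration. I expect cross-validation to choose two latent variables, perhaps with one or two more for baseline variation or slight nonlinearity at the short-wavelength end. Leaving out a whole mixture is a fair test, and the 13 separately prepared mixtures will give an independent measure of prediction error.

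The working solutions match the calibration in solvent, source material, freshness and range, so the validation error should carry over to them.

Predicted concentrations should therefore follow the true ones closely for both drugs, with slopes near one, intercepts near zero and recoveries near 100%. As a rough expectation, errors will be a few tenths of a µg/mL, or about 1–3%, with much of that coming from making up the solutions. I'll quote each drug's root mean square error from the validation set and use the method for the routine checks.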